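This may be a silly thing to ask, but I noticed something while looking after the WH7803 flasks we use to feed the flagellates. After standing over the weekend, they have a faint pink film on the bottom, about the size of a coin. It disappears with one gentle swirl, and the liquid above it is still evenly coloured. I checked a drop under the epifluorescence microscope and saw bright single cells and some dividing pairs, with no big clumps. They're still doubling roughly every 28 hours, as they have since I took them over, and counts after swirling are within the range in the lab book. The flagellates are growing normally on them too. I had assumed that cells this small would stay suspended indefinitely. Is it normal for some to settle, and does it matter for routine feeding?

Yes, a little settling is normal, and it doesn't matter for routine feeding. A faint film that vanishes with one swirl, together with bright single cells, a steady doubling time and flagellates that are growing well, describes a healthy culture.

Synechococcus cells are slightly denser than seawater, so they do sink, just very slowly. Small convection currents keep most of them suspended, but over a still weekend some of those nearest the bottom collect there. WH7803 is rich in phycoerythrin, so even a thin layer shows up pink.

Carry on as you are, and swirl each flask just before counting, feeding or transferring, so that what you pipette represents the whole culture.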